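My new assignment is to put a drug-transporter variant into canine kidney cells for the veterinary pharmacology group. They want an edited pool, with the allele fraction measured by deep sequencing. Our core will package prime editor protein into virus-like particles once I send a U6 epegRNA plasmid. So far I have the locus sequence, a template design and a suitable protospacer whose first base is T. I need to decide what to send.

My reflex is to stick a G ahead of that T for the promoter's sake, but I have to consider how the editor arrives. These dog cells will get only what the particles hold, and they cannot make more guide. A 21st base probably loosens an already weak association between epegRNA and Cas9. Depending on the site, editing could end up three to five times lower.

So my first construct will have just the natural 20 bases, T included. My second will overwrite the T with G and remain the same length. I will read through the promoter junction of each clone to be sure the vector has not lengthened it.

I cannot predict which will win, since little evidence exists beyond a few cultured-cell targets. I will therefore send the G-extended form too, as a benchmark, and ask the core to process all three in one run. After replicated titrations matched for particle count, I will sequence on about day three. The proportion of aligned reads with the exact edit and no indel, taken below saturation, will determine which construct makes the pool.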